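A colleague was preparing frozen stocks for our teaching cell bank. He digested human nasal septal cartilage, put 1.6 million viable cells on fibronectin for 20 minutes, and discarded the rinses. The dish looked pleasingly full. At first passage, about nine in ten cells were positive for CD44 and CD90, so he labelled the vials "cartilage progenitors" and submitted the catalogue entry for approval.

The entry should read "fibronectin-adherent septal cells". A progenitor frequency near 1% would account for just 16,000 cells, yet septal attachment can run at around 55%, or 880,000 here. The full dish is consistent with capturing much of the ordinary population.

His staining cannot rescue the label. Culture itself raises CD44 and CD90, so rinsed-off and unselected cells become similarly positive, and they grow about as well.

For the next donation, he should hold back some whole digest, keep and count the rinses, and subtract that count from the input, checking the answer against cells visible on the dish. He should stain before culture as well as afterwards. All three populations then need comparing at one passage for three-dimensional matrix production, where adherent cells have not shown superiority to whole digest. Collagen I and II expression and the multipotency of rinsed-off cells remain disputed and belong in that comparison.

Experience elsewhere is mixed and the evidence is slight, so he should check several donations. A true progenitor stock would need low-density cloning and proof of sustained proliferation.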